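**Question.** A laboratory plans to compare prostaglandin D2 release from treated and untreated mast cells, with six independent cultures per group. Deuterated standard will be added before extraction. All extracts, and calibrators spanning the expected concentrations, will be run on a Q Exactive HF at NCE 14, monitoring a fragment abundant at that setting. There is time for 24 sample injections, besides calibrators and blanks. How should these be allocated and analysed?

**Model answer.** Uneven recovery is the obvious concern, but the standard goes in before extraction and corrects for it.

Less obviously, the method operates near the low end of a control, where the number entered may not describe the treatment received. Mediator fragmentation on this instrument is often unchanged below about NCE 18, for reasons that remain unconfirmed. This wastes points and distorts fits when intensity is being related to energy.

Here intensity is being related to concentration. Even if 14 gives exactly the spectrum that 18 would, it does so for calibrators and both groups alike, so the comparison is unaffected.

Keep the method and inject each of the twelve extracts twice, in random order. Convert the analyte-to-standard ratios to concentrations, average each pair, and report the group difference with a confidence interval based on six cultures per group.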